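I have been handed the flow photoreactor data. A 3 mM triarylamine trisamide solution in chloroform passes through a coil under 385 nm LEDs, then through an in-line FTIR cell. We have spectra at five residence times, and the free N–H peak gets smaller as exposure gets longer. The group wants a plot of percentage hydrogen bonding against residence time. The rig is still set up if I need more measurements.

What else could shrink that peak? Light in chloroform makes radical cations, and a few percent can alter the spectra of several times as many molecules, apparently through mixed-valence association. Subtracting the radical percentage will therefore not rescue my plot. It has to show upper bounds.

I need a feed spectrum just before illumination, plus lamp-off runs matched in age and temperature. For each spectrum I will calculate α = 1 − A/(cℓε), using the free N–H area near 3433 cm⁻¹, total concentration, path length and integrated molar absorptivity of dissociated neutral molecules.

Bands near 3200 and 1566 cm⁻¹ belong to oxidised species, however much they resemble red-shifted amides. Those assignments rest mainly on kinetics in two homologues, so I will check whether 1566 cm⁻¹ growth and N–H loss track the 820 nm absorption and EPR radical content.

I will label the feed value an estimate and each illuminated point "at most", with its radical percentage. To claim assembly, I need growth at 3290 and 1655 cm⁻¹ beyond the lamp-off runs, supported by prompt scattering on the outflow.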